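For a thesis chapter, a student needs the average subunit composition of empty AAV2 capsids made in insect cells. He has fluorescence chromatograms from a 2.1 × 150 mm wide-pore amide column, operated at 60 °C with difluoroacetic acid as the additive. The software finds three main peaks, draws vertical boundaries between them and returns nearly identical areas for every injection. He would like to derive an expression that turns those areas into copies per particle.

Each protein passing the detector emits light mainly from its tryptophans. With nᵢ copies per capsid and Wᵢ tryptophans per copy, its area is approximately Aᵢ = k nᵢWᵢ, where k is a shared constant. Since the copies total 60, eliminating k gives

nᵢ = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ).

This assumes that each integration window holds one protein. Suppose instead that a net fraction f of VP1 falls beyond the boundary with VP2. The measured area ratio is then

R = (1 − f)A₁ / (A₂ + fA₁).

For equal starting areas, moving one third halves R. The sum is unchanged, so VP3's share looks normal, and f is the same on each injection, so precision looks excellent. Dividing by W lowers the ratio by about another fifth and leaves f untouched.

The separation itself must therefore reduce f. Entry into the column's water-rich layer is regarded as exothermic, so cooling strengthens retention, and for AAV2 it draws VP1 and VP2 apart. At 60 °C, a roughly twofold error and a reversed ranking are possible. **The student should collect new data near 25 °C.**

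He should use 0.1% difluoroacetic acid in both solvents, load at 85% acetonitrile, and descend from 64.5% to 58.5% in 21 minutes at 0.1 mL/min, allowing for delayed elution. VP3 comes first, followed by VP1 and VP2. Any small peak just before VP1 gets its own window as probable modified VP3.

The derivation also supplies a test. Across runs of one sample at 25, 45 and 60 °C, overlap predicts opposite movements in VP1 and VP2 with an almost fixed sum. He should apply the formula to the best resolved run after checking recovery and carryover. This test matters because the temperature recommendation has only slender support across preparations and columns.

Finally, he should compare deconvoluted intact mass data, totaling extracted ion areas across each protein's proteoforms and normalizing to 60, although neither detector is absolute. If overlap persists unchecked, he should report only the sum of VP1 and VP2 alongside VP3.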